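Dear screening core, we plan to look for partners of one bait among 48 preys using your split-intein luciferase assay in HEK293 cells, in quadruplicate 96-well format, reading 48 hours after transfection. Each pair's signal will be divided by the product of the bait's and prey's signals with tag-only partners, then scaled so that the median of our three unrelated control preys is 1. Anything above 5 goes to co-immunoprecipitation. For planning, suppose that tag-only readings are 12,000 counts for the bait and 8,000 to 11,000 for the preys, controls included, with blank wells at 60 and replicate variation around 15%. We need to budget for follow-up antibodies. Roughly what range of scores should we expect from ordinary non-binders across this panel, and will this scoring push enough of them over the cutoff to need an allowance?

My first concern is the division by a product, because it can create high scores as well as correct for expression. If a prey's tag-only signal were near blank, I would be dividing by something tiny and unreliable, and an ordinary pair could look spectacular. If it were enormous, a real interaction could be scaled away. Here, though, the weakest prey reads 8,000 against a blank of 60, over 130 times background, and the strongest is only about 1.4 times higher. The bait's 12,000 is common to every pair and cancels when I scale to the controls.

Next I wonder whether nonspecific signal really tracks the prey's tag-only reading. If it does, the correction removes that variation. If it is completely saturated, as it might be after 48 hours of irreversible splicing, the division favors the dimmer preys. But taking an illustrative control value of 9,500, that would only spread scores from about 0.86 to 1.19. Even with the controls at 11,000, the largest inflation is about 1.4. Saturation could blunt real hits, but it cannot lift non-binders to 5 this way.

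Could noise make up the difference? Treating 15% as independent variation between wells, a quadruplicate mean is uncertain by 7.5%. If the tag-only readings are also quadruplicates, the ratio varies by about 11%, and the control median adds a shared uncertainty of roughly 7%. Among 48 preys, I would expect extremes around 25 to 30% from the center, which leaves even the most favored prey below about 2. One odd control would have little effect on the median. A sticky prey, or one concentrated in the bait's compartment, could score higher, but nothing here points to that, and sorting out such hits is what the co-immunoprecipitation is for.

I expect ordinary non-binders to score about 0.7 to 1.5, with an occasional one approaching 2, and I am confident that the scoring itself will push essentially none over 5. I would keep the cutoff and budget antibodies for plausible partners, with no allowance for scoring artifacts.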